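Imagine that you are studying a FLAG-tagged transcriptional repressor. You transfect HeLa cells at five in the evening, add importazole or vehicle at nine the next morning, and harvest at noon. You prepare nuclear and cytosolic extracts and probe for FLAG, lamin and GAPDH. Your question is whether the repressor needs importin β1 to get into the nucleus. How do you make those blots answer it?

Above all, run a second FLAG protein that stays outside the nucleus, using the same promoter and treatments. Why? You probably picture a fixed pool of repressor backing up in the cytosol. But by noon, importazole may have shrunk the pool itself. The nuclear band might roughly halve while the cytosolic band also fades a little, and long-lived lamin and GAPDH may give you no warning.

Your second protein's cytosolic band estimates that general fading. Its faint nuclear band marks the background, which your repressor must clearly exceed.

Now divide nuclear FLAG by lamin and cytosolic FLAG by GAPDH. Work out the share of each that remains with drug, relative to vehicle, and divide the nuclear share by the cytosolic share. An answer near one suggests you simply have less protein. An answer consistently below one, over three or more experiments, points to impaired import, provided the control's nuclear band has not dropped likewise.

Not every lab sees this fading, and two proteins need not fade together. So blot whole lysates of both, with and without drug.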